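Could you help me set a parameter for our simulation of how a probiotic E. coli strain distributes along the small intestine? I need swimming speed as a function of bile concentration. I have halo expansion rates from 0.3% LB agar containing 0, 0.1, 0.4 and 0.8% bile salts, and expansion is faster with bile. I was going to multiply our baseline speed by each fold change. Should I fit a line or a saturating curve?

Hold off on either fit. Even your lowest dose can soften 0.3% agar, so those fold changes may build a property of the gel into your simulated cells. Softening could account for the entire increase or conceal slower swimming. The evidence is only qualitative, and there is no factor to divide out.

Get the parameter from liquid instead. Grow the strain at each bile concentration and film it in that same broth. Calculate speed as path length divided by time, record the fraction swimming, and choose your curve from those data.

If you want plates as a cross-check, prepare each bile dose with 3.0, 3.5, 4.0 and 4.5 g agar per litre. At assay temperature, find the sterile gel in which a small bead sinks as far in a fixed time as in your control. Assay that recipe and its neighbours, with and without bile, since pores may still differ.

Testing washed, bile-grown cells on plain plates also avoids softening. However, they may recover after washing, whereas your model describes continuous exposure.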